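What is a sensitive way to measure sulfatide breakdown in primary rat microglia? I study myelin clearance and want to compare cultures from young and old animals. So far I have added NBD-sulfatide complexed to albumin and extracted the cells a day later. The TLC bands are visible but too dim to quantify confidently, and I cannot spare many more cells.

Load with FuGENE HD and analyze the chase medium. Cells export most of the fluorescent products, so your extracts miss them. The cationic reagent also appears to carry anionic sulfatide as it would a plasmid.

One 35 mm dish needs 5 nmol dried probe in 1.5 µL methanol, mixed with 1.5 µL FuGENE HD. Allow 6 hours at 37 °C in phenol-red-free medium, wash, and collect the replacement medium 18 hours later. Concentrate it on conditioned C18, washing with 4 mM HCl and eluting with chloroform/methanol (1:1). Dry, redissolve, and develop your plate in chloroform/methanol/acetic acid (190:9:1).

Include sulfatide, galactosylceramide and fatty acid NBD standards. Microglia can release fatty acid without arylsulfatase A, apparently by direct deacylation, so look for galactosylceramide before crediting that enzyme.

Microglia do load this way, but the three- to fourfold gain over albumin is established only for one astrocytoma line. Try both carriers at both ages, checking survival, probe per milligram of protein, and label in perinuclear vesicles.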